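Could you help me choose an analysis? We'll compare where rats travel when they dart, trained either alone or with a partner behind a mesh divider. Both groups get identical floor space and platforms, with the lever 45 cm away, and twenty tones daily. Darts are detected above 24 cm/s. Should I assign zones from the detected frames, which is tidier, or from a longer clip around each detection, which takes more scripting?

Most people would first ask whether the partnered rats have a different amount of room, but your matched apparatus settles that. I'm more concerned that you want a whole route from frames selected for being extreme. When a signal rises and falls, keeping what lies above a line removes its beginning and end, and how much goes depends on the shape of the rise and fall.

For your rats, the missing portions contain departure and arrival. If solitary animals speed up beside the platform while partnered ones do so in mid-floor, identical crossings will get different labels. You would count too few trips, and might conclude that lone rats stay by their refuge.

Use the longer clip, because a detected dart can be merely the quickest part of a crossing. Start 1 s before onset, stop 1 s after offset, and score platform, lever, both or neither. Check that speed has returned to baseline within those margins, and flag clips containing a shock or another dart. Longer clips touch more zones by chance, so score equally long dart-free clips from the same rat, cue period and starting zone. Report the short labels too, as showing where movement is fast, but base claims about travel on the extended ones.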